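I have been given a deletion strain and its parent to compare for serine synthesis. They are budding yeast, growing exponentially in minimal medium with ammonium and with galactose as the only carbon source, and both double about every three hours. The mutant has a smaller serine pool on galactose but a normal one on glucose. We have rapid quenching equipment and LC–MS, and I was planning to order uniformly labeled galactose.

A tracer reports on serine synthesis only if it substantially labels the precursor, 3-phosphoglycerate (3-PG). That becomes a difficulty in mammalian cultures on galactose, where the sugar trickles into glycolysis and glutamine supplies little 3-PG. There I would spike in labeled glucose for 10–30 minutes to get a strong signal while the defect persisted.

My cells, though, are yeast doubling every three hours with galactose as their sole carbon source. They must be moving it briskly through glycolysis, so it will label 3-PG well. Adding glucose would solve nothing and would start repressing galactose utilization.

I will order the [U-¹³C₆]galactose as planned. I will transfer replicate cultures quickly into otherwise identical labeled medium and quench a time course, sampling closely over the first few minutes because serine will eventually become almost fully labeled in both strains. After correcting for natural abundance, I will calculate M+3 over the summed M+0 through M+3 signals. Then I will confirm comparable 3-PG labeling and compare how fast labeled serine accumulates, allowing for the different pool sizes.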